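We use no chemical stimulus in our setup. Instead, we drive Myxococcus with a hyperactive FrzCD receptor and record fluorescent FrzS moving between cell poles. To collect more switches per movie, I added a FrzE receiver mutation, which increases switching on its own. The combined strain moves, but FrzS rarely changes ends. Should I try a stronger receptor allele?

Such quiet traces can arise when strong input meets a missing brake. The receptor plays the part of a high chemical dose, and switching collapses, apparently from excess signal. A stronger allele would push the wrong way.

Weaken the pathway instead. Delete the amplifier FrzZ from the combined strain, then compare pole switches per tracked minute with its parent and a kinase null. Restored switching supports overload, whereas too little signal predicts no rescue. The mechanism is unsettled, so run this check in your background. For plentiful events, use the hyperactive receptor with the receiver intact.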